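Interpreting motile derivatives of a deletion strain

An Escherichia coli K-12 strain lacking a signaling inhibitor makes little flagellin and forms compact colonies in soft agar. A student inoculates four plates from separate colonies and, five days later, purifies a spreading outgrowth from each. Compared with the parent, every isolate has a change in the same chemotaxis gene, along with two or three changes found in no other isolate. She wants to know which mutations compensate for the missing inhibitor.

The shared gene was evidently selected, but soft agar rewards faster spreading even in normal cells. One clone can gain both a general improvement and a true suppressor within days. If suppressors scatter across several genes, counting hits favors the general improvement.

The student should grow at least two independent wild-type colonies under identical conditions for five days and purify their edges, however ordinary they look. She should sequence these isolates and their unselected parent, then subtract each parent's variants from its descendants, including large deletions in the analysis. Genes hit in both backgrounds are probable assay adaptations, even when the substitutions differ. Two controls miss a gene mutated in half of lineages a quarter of the time, so an apparent absence deserves checking in more isolates.

Next she should group the mutant-specific changes by operon and pathway. Having lost an inhibitor, her strain may be rescued by damage to any of several activators. These remain candidates until she rebuilds them, with and without the chemotaxis allele, and measures flagellin and early spreading.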